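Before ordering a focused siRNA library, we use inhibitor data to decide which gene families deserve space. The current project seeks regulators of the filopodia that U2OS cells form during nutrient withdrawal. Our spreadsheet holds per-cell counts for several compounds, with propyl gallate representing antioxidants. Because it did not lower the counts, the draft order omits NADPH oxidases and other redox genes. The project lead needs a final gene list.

Keep the redox genes under consideration. Propyl gallate probably turns superoxide into H₂O₂, which promotes these filopodia, so the spreadsheet cannot justify excluding them.

1. Repeat the two-hour starvation with and without 60 µg/mL catalase, beside fed controls. Removing extracellular H₂O₂ provides the main evidence for the order.
2. Express inhibition as (starved − starved with catalase) / (starved − fed). Use each independent experiment's mean counts so that reproducibility is visible.
3. Apply 0.2 mM H₂O₂ in complete medium for two hours, because a mediator should reproduce the response.
4. Retest 20 µM propyl gallate under fed, starved, and starved-plus-catalase conditions with matched ethanol. Support for its enhancing effect is still slim, and this shows whether your cells have an increase that requires peroxide.
5. Restore the redox genes if catalase suppresses and peroxide induces. Include the NADPH oxidases, whose role as the source is only inferred and needs testing.
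6. If catalase has no effect, retain intracellular redox candidates, because the enzyme does not enter cells.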